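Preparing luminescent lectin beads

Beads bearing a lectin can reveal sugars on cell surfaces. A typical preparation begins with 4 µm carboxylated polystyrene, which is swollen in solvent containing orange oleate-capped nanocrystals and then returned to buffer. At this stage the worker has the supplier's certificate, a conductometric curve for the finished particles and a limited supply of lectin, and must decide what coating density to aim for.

Most workers would first scale the reaction from the certificate or the curve. Both promise too much. The certificate predates the nanocrystals, which concentrate at the surface and are thought to mask carboxyls. The curve counts whatever protons reach, apparently including oleate. Usable sites may drop to around a third, although the fraction must be established for each material.

A releasable reporter provides the measurement. A cleavable amine best matches the coupling chemistry, but toluidine blue is simpler. Incubate replicate portions of loaded and original beads in 3 mM dye at pH 8 for 20 minutes. Rinse until the washes are colorless, then desorb in 1% SDS for 30 minutes. Remove the particles, which scatter light, and read the supernatant at 632 nm. Wash, dry and weigh the recovered beads.

Assuming one dye per carboxyl, nmol/mg equals 10⁶AV/(50,000lm), for blank-corrected absorbance A, volume V (mL), path l (cm) and recovered mass m (mg). The bulky dye reads somewhat lower than a small amine. A lectin is far larger still, and needs its own dosing series.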